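A mycologist would assume that a fungus lacking its sensor for the fungicide fludioxonil cannot mount the usual stress response. At very high doses it can, through an unknown bypass, so the sensor looks less important than it is at low doses.

Protein chemists meet something similar when making bacteria insert phosphoserine at a stop codon. Without the termination factor RF1, ordinary amino acids fill in, and dense, cool cultures yield plenty of mostly unphosphorylated protein. In both cases, conditions let a substitute deliver the measured output.

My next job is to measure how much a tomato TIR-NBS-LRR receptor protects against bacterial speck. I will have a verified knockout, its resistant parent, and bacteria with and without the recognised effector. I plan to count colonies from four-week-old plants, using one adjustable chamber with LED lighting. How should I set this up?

My counts will record resistance without revealing its source, and any substitute would hide the loss. The receptor corresponds to the sensor, and chamber settings to dose or culture conditions. I could write off a useful gene.

Which setting matters has to come from plant work. Columbia Arabidopsis lacking RPS4 can resist bacteria carrying AvrRps4 normally at 22°C yet be fully susceptible at 24°C, partly because its SNC1 gene compensates when cooler. RPS4 is therefore best measured near 24°C, although laboratories disagree, and for tomato this is only a suspicion.

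I will pilot 22°C and 24°C in succession, holding light and humidity constant and giving both genotypes both strains. I will choose a temperature at which the parent stays resistant, and retest any null result slightly warmer before calling the receptor redundant.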